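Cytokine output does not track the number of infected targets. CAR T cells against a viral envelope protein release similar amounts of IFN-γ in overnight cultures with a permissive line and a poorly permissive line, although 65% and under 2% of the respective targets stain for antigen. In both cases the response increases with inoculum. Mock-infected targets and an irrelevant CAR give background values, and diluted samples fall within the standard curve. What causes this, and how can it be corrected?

The likeliest cause is envelope protein on virions carried over in the inoculum. Virions and debris, free or stuck to cells and plastic, can cross-link the CAR without productive infection, so IFN-γ follows the input dose. Your controls fit this, since mock cultures lack antigen and the irrelevant CAR cannot bind it.

To check, incubate 50,000 specific or irrelevant CAR T cells for 24 hours with inoculum or purified virions alone, at zero and 0.5 to 8 infectious units per cell. Also compare both lines exposed to live or UV-inactivated virus, confirming loss of infectivity. A CAR-specific response without targets, or a similar response to inactivated virus, implicates input antigen.

To reduce it, remove the inoculum after one to two hours, wash three times, and allow 24 to 48 hours for new envelope expression, depending on the virus. Wash again before adding T cells. A lower MOI helps, as does pelleting the stock through 20% sucrose to reduce soluble antigen. Bound virions can survive washing, so replate the targets if necessary and keep the UV control. Washing and UV controls both miss progeny virions released during coculture, so IFN-γ may still reflect cells, virions or both. Confirm infected-cell recognition by surface staining together with specific lysis.

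If virions alone and inactivated virus give little signal, staining may be missing low antigen levels that still trigger the CAR. Restain live cells with the CAR's own binder at the end of the assay. Alternatively, the T cell response may be near its ceiling, though the dose dependence argues against this. Diluting infected targets with uninfected cells in a six-hour assay tests that. Envelope-transduced targets provide a virion-free fallback.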